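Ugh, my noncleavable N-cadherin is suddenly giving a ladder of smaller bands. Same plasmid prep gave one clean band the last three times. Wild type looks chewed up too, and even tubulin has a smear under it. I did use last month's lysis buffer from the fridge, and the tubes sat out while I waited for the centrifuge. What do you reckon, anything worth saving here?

This is almost certainly proteolysis in the lysate, and your construct is probably fine. The tubulin smear gives it away. Inhibitors fade in stored buffer (PMSF within hours), and the warm wait let proteases get to work. Your mutation only protects against cleavage at one site, so the rest of the protein is still fair game.

Keep the plasmid, but write off these lysates for any cleavage measurement, since adding inhibitors now won't undo the damage. If you have spare transfected wells or frozen, unlysed pellets, start from those. Otherwise, retransfect.

Next time, use fresh, cold buffer and add inhibitor cocktail and 1 mM PMSF just before lysis. Cover metalloproteases with 5 mM 1,10-phenanthroline, as EDTA-free cocktails generally miss them. Have the centrifuge cold and free before you start, wash with cold PBS, and scrape rather than trypsinize. Lyse for 15 to 20 minutes on ice, spin at about 14,000 g for 10 minutes at 4°C, then heat in sample buffer straight away. Freeze the remainder in aliquots at minus 80.

Lyse one parallel well directly in hot SDS sample buffer, too, which shows what the protein looked like in the cells. If both preparations are clean, you're done. If only the hot SDS one is, you're still getting degradation during extraction and can simply use direct lysis for these blots. If both show a ladder, check for dying or overgrown cells, and harvest earlier or use less DNA.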